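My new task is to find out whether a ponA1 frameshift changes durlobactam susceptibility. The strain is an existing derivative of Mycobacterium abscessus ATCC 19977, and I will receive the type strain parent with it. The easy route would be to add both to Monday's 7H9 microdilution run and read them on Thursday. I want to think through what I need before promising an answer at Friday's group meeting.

Knocking out PonA1 barely moves the durlobactam MIC in three-day 7H9, twofold at most, while sending it up more than sixteenfold on five-day 7H10 agar. Thursday's plate could therefore look perfectly ordinary with a resistant strain in it. I have a hunch that growing on a surface matters, though I wouldn't bet much against the medium or the extra two days.

What I need is 48-well plates of 7H10, with drug-free wells and doubling concentrations from 1 to at least 128 mg/L. I'll set both cultures to OD600 0.05, spot 15 µL per well and leave them at 37 °C for five days. Then I'll look for the lowest concentration where nothing visibly grows. The parent ought to land near 8 mg/L, and if the frameshift abolishes PonA1, the mutant should still grow at 128.

As a first stab at a cutoff, I'll take a fourfold rise that repeats. I'll note the medium and day with each value. Friday is too soon, so I'm promising the answer once the agar runs are read.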